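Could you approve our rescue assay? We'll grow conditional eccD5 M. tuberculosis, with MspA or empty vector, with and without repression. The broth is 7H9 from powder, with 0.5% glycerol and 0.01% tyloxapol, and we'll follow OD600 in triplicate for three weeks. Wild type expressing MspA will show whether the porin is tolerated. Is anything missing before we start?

Clumping often spoils mycobacterial density readings, but your tyloxapol addresses that.

The weak point is that you test the safety of increased permeability in healthy cells, then assume it for impaired ones. An intact cell may cope with an influx that overwhelms a mutant. Your wild type will grow normally with MspA, yet the conditional porin strain can lag even before repression, probably because it cannot detoxify the metals coming in. You would declare the porin harmless and its rescue incomplete.

Replace the powder before starting. It supplies roughly 4 µM copper and 3.5 µM zinc, and either inhibits this strain, so a merely copper-free version won't do. Weigh out the base yourself without copper, zinc or iron, keep your glycerol and tyloxapol, and add no albumin. If the cultures are too thin, put back 40 mg/L ferric ammonium citrate, which the strain tolerates. Use that one medium for every arm, and confirm that the two unrepressed conditional cultures grow together before you interpret the repressed ones.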